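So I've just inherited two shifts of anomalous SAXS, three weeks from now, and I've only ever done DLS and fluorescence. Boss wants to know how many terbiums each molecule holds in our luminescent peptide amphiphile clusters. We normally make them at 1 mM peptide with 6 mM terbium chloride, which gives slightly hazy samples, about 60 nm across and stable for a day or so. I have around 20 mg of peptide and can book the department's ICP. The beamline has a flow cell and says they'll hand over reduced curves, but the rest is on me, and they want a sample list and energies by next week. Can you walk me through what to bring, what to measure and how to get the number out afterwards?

Measure scattering just below the terbium L3 edge, at 7514 eV, where terbium's contrast changes while the peptide's stays constant. With sixfold terbium, your clusters may accumulate salt that survives background subtraction, so model it separately or you could greatly overestimate binding. The energy dependence is often only a few percent, so get an ICP number first. This week, ultrafilter your usual preparation and divide total minus filtrate terbium by the retained peptide concentration, running a peptide-free control for membrane losses. Also measure terbium and peptide in clusters washed to remove salt.

- List 1 mM peptide with 0, 2, 4, 6 and 10 mM Tb, plus a repeat at 6 mM. At 1 mL each, that takes 9 mg for a 1.5 kDa molecule. Confirm the volume needed under flow.
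- Bring weighed peptide, terbium stock, phosphate-free buffer and centrifugal filters. Mix on site at a consistent time before measuring, use each sample's filtrate as its background, and save aliquots for ICP.
- Request about 20 energies from 7300 to 7507 eV, closer together near the edge, adjusted after an absorption scan of your sample. Ask for absolute intensities and a minimum q near 0.003 inverse ångströms, since your clusters are large.
- Use the first shift for calibration and the 6 mM samples, and the second for the series. Measure backgrounds at every energy, keep the sample flowing, and repeat the first energy to catch damage or window fouling.

Afterwards, ask the beamline scientist to help convert the absorption scan to f′ and f″, the energy-dependent corrections to terbium's effective electron count. Subtract the background and any flat fluorescence, then solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q for the nonresonant, cross and resonant terms.

If the clusters are roughly globular, fit all three together, for example in XModFit, as polydisperse spheres of intermixed peptide·Tbₓ, peptide-free TbCl3 and water. Your number is x. Scattering cannot uniquely divide terbium between the phases, so keep densities and volume fractions plausible, map chi-squared against x while refitting the rest, and report how x depends on your bounds.

For a quick upper limit, plot the square root of the Guinier zero-angle intensity against f′. It should be nearly straight. Call the slope divided by the intercept R. Terbiums per peptide, salt included, is then RP/(1 − RT), where P and T are the excess electrons of one peptide and one terbium ion over the solvent they displace. P depends strongly on peptide density, so carry that into your error bar. If there is no Guinier region, use intensities over a fixed low-q window, which assumes terbium is evenly distributed.

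A bound ratio above six for your usual recipe signals a problem, unless much of the peptide is unassembled. If x is poorly constrained or the energy dependence is lost in noise, report the washed and unwashed ICP ratios and use SAXS for structure.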